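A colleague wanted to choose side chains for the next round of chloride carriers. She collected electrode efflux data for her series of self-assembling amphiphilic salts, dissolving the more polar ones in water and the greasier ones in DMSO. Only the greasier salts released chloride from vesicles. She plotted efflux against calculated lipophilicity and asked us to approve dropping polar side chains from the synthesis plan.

Most people would fit the trend, but here solvent changes along with structure. Such salts can transport from DMSO while appearing inert from water. Before dropping anything, rerun the polar compounds from 5 mM neat DMSO stocks, added directly, with matching doses and solvent blanks. Rebuild the plot using DMSO data, stating stock solvent and concentration.

This effect is not established everywhere: 95:5 water/ethanol can equal DMSO in pH-gradient assays, and why that differs is unclear. She should therefore test representative salts from all three solvents in her own assay.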